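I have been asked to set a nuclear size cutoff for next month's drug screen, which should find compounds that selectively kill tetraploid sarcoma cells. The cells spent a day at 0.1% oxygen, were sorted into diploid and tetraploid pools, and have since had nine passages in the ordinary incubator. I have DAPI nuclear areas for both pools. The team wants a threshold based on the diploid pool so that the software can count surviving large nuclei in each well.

That diploid pool went through hypoxia too. Its nuclei may have enlarged toward tetraploid size during expansion, which would inflate my cutoff and make surviving tetraploids look normal. I need never-hypoxic diploids at passage nine, which should have stayed small. I will verify their stability, set the cutoff at their 95th percentile, and score both pools as log2(area / reference median). Evidence for this drift comes from one line, and size cannot prove ploidy, so I will recheck area and DNA content in every pool at the screening passage.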